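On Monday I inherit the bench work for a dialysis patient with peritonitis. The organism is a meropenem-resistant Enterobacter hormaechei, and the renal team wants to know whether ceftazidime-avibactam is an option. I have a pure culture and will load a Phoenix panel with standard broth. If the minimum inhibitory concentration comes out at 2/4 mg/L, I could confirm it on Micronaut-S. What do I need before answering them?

First I need PCR for NDM, VIM and IMP, metallo-β-lactamases that avibactam cannot inhibit. On both Phoenix and Micronaut-S, some Enterobacterales with working metallo-β-lactamases read susceptible, and extra zinc reveals resistance in most of those. My confirmation could simply repeat the error.

With a negative PCR, I'll report normally, within its coverage. With a positive, I'll check whether EDTA blocks the isolate's destruction of meropenem before blaming zinc, since some carriers have broken genes. Whatever that shows, a positive PCR means I flag the susceptible result as unreliable and phone the renal team straight away.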